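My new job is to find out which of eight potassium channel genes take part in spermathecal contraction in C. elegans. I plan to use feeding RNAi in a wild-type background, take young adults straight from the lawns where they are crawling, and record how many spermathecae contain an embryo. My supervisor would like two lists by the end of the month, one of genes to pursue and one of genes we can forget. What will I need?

The first list is easy. I will score against empty vector, which should be about 20% occupied, and plc-1 RNAi, which should be nearly full, and pursue anything clearly raised.

The second list asks more than a count can give. With gpb-2 RNAi, crawling worms have normal occupancy, but immobilized worms fail around half their transits while controls get through. My plan would have me forget that gene. None of my channels need behave the same way, but their counts would not tell me if one did.

So I need movies for the normal-looking knockdowns. I will immobilize young adults on 5% agarose pads with 0.05 µm polystyrene beads and record one of the first three ovulations at one frame per second, stopping at exit or at 30 minutes. I'll start with five to ten movies per gene and compare the fraction that fail with identically mounted vector controls.

I will report both assays and describe anything caught only on film as defective under immobilization. Normal counts still awaiting movies at the deadline will go on a third list, marked unresolved. I'm booking the microscope today.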